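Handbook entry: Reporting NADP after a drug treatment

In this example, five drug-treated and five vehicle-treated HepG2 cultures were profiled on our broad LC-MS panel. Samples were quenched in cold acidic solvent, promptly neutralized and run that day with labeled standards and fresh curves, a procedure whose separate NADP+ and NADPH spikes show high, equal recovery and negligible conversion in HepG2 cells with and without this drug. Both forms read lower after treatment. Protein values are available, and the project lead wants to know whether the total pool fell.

NADP+ and NADPH can degrade and interconvert during generic extraction and storage, and unequal losses between groups may reverse an apparent change. A result obtained that way needs checking against related metabolites and remeasuring in fresh samples. Here, however, the procedure is already validated for both cofactors in the same cells under the same treatment. No remeasurement is needed, so analyze the data in hand.

1. Review the usual blanks, peak integrations and calibration ranges, because any run can have routine faults.

2. Convert each form to moles using its own curve, because the two give different detector responses.

3. Compute (moles NADP+ + moles NADPH) / protein for every culture, so that a difference in cell mass is not read as a difference in the pool.

4. Plot the replicates with the treated-to-vehicle fold change and its confidence interval. Include each form, so readers can see what contributes to the total.

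5. Report a decrease if the interval lies below one. Cite the existing validation in the methods, since it supports taking the numbers as measured.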